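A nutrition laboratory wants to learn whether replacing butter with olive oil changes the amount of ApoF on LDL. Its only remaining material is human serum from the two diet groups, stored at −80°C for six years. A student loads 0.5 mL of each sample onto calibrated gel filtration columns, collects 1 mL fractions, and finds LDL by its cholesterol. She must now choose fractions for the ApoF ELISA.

**1. Why does the usual choice, assaying only the LDL fractions, fall short?**

It misses ApoF released during storage. In plasma frozen for years, most ApoF originally on LDL runs near 96 kDa instead. If serum behaves similarly, both diets will yield nearly nothing, whatever their true effects.

**2. What should she measure and calculate?**

She should assay the whole stretch from before LDL to past albumin, delimit peaks at the dips, and total concentration times fraction volume in each. The original concentration is estimated as **(ApoF in the LDL peak + ApoF in the 96 kDa peak) / 0.5 mL**. The HDL-associated 470 kDa pool is excluded. Its apparent stability is the reason the new peak can be attributed to LDL.

**3. How far can she trust the answer?**

It is a reconstruction for comparing groups stored equally long. The evidence is scant and concerns plasma, so she should confirm that fresh serum has no 96 kDa peak. She should also check that all three peaks together recover about nine-tenths of the ApoF loaded.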